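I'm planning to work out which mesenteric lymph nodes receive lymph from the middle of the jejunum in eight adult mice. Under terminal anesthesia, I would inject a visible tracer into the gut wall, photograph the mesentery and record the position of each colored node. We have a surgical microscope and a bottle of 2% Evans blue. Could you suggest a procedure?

Order AMI black Chinese calligraphy ink. In mouse intestine it stays local and reaches the draining node within seconds, whereas your Evans blue spreads too widely along the gut and nodes for a clean assignment. The product matters, because Pelikan India ink stays put without visibly draining. That contrast comes from a qualitative comparison of one ink of each kind, but buying the one that drains works whatever the cause.

Use isoflurane with subcutaneous buprenorphine (0.1 mg/kg) and carprofen (5 mg/kg). Shave, sterilize and open up to 3 cm of the midline. Spread the bowel on a moist cloth and wet it every 2–5 minutes.

At 6×, slide a 29G needle horizontally under the jejunal serosa, bevel up, and deliver 10 µl, starting with the ink as supplied. A small pocket tells you that you have avoided the lumen, so inject again if none forms.

Photograph each mouse at 1 minute and record the one or two black nodes as those draining the mid-jejunum.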